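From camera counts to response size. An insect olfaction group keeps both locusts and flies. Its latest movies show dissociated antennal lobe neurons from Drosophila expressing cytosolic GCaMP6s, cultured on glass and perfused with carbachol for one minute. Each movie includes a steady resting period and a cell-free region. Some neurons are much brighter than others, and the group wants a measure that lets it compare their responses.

Write the recorded intensity as I(t) = B(t) + aN(t)g(c(t)). Here B is background, a is optical gain, N is the amount of cytosolic indicator, and g is its brightness at calcium concentration c.

Subtracting the cell-free region leaves F(t) = aN(t)g(c(t)). Dividing by the resting value will remove N only if N stays constant.

That condition fails when cultured migratory locust neurons are loaded with several common acetoxymethyl (AM) ester dyes. Extrusion lowers N, and sequestered dye adds a term that does not track cytosolic calcium. There, one would start with Cal-520 AM and verify it with an ionophore. These fly cells, however, make GCaMP6s, a protein that remains in the cytosol. No ester was loaded, and N is effectively constant over a short movie.

The ordinary derivation therefore holds. At rest, F₀ = aNg(c₀), so

ΔF/F = (F − F₀)/F₀ = g(c)/g(c₀) − 1.

Both gain and indicator amount cancel. Average the resting frames to obtain F₀, apply the formula, and compare peak ΔF/F across the existing recordings.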